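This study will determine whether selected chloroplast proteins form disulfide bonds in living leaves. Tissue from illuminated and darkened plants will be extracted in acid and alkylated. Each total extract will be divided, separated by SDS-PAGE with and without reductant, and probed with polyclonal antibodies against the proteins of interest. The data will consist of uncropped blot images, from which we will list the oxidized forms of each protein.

Loss of a band on reduction will not be enough to put it on that list. Omitting reductant can raise nonspecific signal at the Rubisco large subunit (RbcL), so background at 50–55 kDa can behave just like a complex. Support for this effect is narrow, and we will check each antibody separately.

Every antibody image will be overlaid on a total protein stain of the same membrane. Bands sharing the position and shape of RbcL will be provisionally scored as background, even if their mass fits a predicted complex or they survive thiol trapping. We will then examine knockout extract under nonreducing conditions, where persistence establishes an off-target signal. Where no knockout exists, we will use preimmune serum, an unrelated antibody and secondary antibody alone, or Rubisco depletion. Monomer loss will count as supporting evidence only.

Unresolved bands will be reported as possible RbcL signal, without excluding a comigrating complex. Intramolecular disulfides will be scored separately, as slightly faster monomer bands that merge with the slower form on reduction.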